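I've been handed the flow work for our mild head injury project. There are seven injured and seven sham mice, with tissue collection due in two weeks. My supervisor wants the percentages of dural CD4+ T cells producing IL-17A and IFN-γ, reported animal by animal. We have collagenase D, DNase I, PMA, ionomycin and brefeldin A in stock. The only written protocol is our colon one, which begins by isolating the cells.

I'll have very few cells to lose. Copying the colon order means stimulating digested cells, which in dura reportedly leaves far fewer alive. That would blur my percentages, or skew them if certain subsets die first.

So my duras will go whole into serum-containing medium with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. After four hours at 37°C, I'll digest for 30 minutes, filter and stain. I'm relying on one lab's observation, so this week I'll run spare duras both ways and compare viability, live CD4+ numbers and cytokine responses.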